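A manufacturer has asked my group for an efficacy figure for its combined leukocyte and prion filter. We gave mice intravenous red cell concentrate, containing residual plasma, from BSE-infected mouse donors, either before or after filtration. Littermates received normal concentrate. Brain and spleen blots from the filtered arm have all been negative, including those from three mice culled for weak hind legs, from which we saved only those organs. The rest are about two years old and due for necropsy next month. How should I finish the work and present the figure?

Change the necropsy so that every remaining mouse, littermate controls included, provides fixed cervical, thoracic and lumbar cord. Immunostain it for prion protein (PrP), along with fixed halves of brain and spleen, and blot the frozen halves. Old mice that look well can have deposits visible only in cord sections. How often this happens with mouse donors is uncertain, so your unfiltered arm will be informative.

Do not count the three weak mice as protected. Intravenous blood can cause spinal disease, or transmissible illness with no detectable abnormal PrP, and both escape blotting. These presentations are relatively commoner after plasma than buffy coat, so removing white cells might change the disease you see. Unless another cause explains the weakness, call those mice suspected, and consider bioassay of their frozen tissue. Negative RT-QuIC would not clear them.

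Have lesions read blind against the littermates. Mark otherwise negative mice without cord as indeterminate.

Give the manufacturer one minus the filtered-to-unfiltered ratio of attack rates, with confidence intervals, under three definitions: positive blots, abnormal PrP anywhere, and abnormal PrP or unexplained signs or lesions. If the figure drops as cases are added, report possible atypical breakthrough.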